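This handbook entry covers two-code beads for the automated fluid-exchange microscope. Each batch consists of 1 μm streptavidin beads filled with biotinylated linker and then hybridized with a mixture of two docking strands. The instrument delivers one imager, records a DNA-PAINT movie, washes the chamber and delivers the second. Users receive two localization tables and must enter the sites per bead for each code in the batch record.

1. Do not apportion catalog capacity between codes, because imagers may find a thousandfold less, totaling hundreds of sites. Only one product supports this estimate, so measure every batch.
2. Use HILO with astigmatism, because TIRF misses the top.
3. Set k_on × concentration × duration near one for each imager, so sites average one visit.
4. Link consecutive localizations into events, because one visit spans several frames.
5. Simulate events versus site number and invert per bead, correcting for missed and repeated visits.
6. Record the assumed on-rates, because the counts depend on them.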